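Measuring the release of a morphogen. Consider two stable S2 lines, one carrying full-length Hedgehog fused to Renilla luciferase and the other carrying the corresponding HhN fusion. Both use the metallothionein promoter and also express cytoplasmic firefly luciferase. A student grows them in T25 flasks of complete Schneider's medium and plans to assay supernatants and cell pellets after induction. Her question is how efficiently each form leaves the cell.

Full-length Hedgehog must mature before it can be released efficiently. It does so by cleaving itself in a reaction that attaches cholesterol to the signalling domain. Insects obtain all their sterols from outside, and a medium that supports growth may still provide too little for an overexpressed precursor. The uncleaved protein remains mostly in the endoplasmic reticulum, where it contributes to the pellet signal. Poor release can thus reflect too little cholesterol modification, although it looks like retention caused by that modification.

The remedy is to supply cholesterol ahead of expression and throughout it. Both lines receive a water-dispersible preparation at every medium change, initially at 1× (4 µL of 250× concentrate per mL). A workable schedule is five days of supplementation followed by 36 hours in fresh supplemented medium with 100 µM copper sulfate.

The dose is established with a series of 0, 0.5×, 1× and 2×. Lysates are immunoblotted for the signalling domain, which reveals the processed fusion near 56 kDa and its precursor near 80 kDa. The processed fraction is

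f = processed/(processed + precursor).

The working dose is the lowest that brings f to a plateau in healthy cells. Firefly activity helps monitor health, and a carrier-only flask reveals effects of the delivery agent.

Secretion is then expressed as

R = medium activity/lysate activity.

Where cholesterol is limiting, supplementation increases both f and R for full-length Hedgehog. It does not increase R for HhN, which bypasses cleavage. If precursor and product are equally luminescent and only product is released, R/f estimates release relative to the mature cellular pool. R should always be accompanied by f and the dose.

Even this corrected value does not measure anchor strength, because HhN traffics differently and itself accumulates in the secretory pathway. Cleavage also does not prove palmitoylation. The benefit is established for overexpressed fusions in fly cells, needs checking for untagged protein, and may not extend to mammalian cells, which synthesise cholesterol.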